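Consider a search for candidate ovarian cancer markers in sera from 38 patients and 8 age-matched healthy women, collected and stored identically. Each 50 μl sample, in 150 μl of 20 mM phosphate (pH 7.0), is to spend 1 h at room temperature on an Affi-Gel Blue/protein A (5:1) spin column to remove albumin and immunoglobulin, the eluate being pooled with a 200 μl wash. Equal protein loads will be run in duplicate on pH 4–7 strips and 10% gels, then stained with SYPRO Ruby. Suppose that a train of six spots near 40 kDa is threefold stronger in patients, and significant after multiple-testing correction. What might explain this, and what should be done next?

A row of spots at one mass usually represents one glycoprotein with varying sialylation. Near 40 kDa on a pH 4–7 serum gel, the leading candidate is haptoglobin β chain.

The blue dye does bind proteins besides albumin, so you could lose some markers. To create this result, though, it would have to let through three times more of this protein from patients, despite identical handling. That is unlikely for an abundant protein, whereas a threefold haptoglobin rise is physiologically ordinary.

Specificity matters more for what comes next. Haptoglobin is an acute-phase protein that rises with infection, inflammation and many cancers, and healthy controls cannot separate those causes.

I would read this as a real serum increase, most likely haptoglobin made by the liver in response to the disease, and a reasonable candidate to follow up. Excise all six spots for identification by mass spectrometry, then confirm the difference by immunoassay on equal volumes of undepleted serum. Next, test an independent set including early-stage cancer, benign pelvic masses and inflammatory conditions, measuring C-reactive protein alongside, to see whether it adds anything to CA-125.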